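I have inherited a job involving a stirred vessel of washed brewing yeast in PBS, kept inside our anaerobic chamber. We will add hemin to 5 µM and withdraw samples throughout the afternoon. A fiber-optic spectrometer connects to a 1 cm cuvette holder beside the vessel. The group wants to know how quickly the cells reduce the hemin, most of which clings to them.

I need to free the hemin without changing its oxidation state. My first instinct is the 40% pyridine used for total heme, but on cells it makes the ferrous peak grow, probably by letting internal reductants out. Fiber optics cannot distinguish that from real activity. At 10–20% the signal holds fairly steady, even in NaOH, so what matters most is the concentration the cells meet.

1. I will prepare fresh, deoxygenated solutions without ferricyanide and keep everything inside, since a minute of air costs signal.
2. At each time, including zero, I will pellet 500 µL containing 5–10 OD600 units and discard the liquid.
3. I will resuspend in 600 µL of **10% pyridine in 0.2 M NaOH for 1–2 minutes**, then spin at top speed straight away. I must resist using beads, sonication or longer soaking.
4. With the cells left behind, I will bring 500 µL supernatant to 20% pyridine using 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH.
5. I will cap 900 µL in the cuvette and collect four 500–600 nm spectra within 15 minutes. Rising peaks suggest leakage, and falling ones suggest oxygen.
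6. Last, I will add 10 µL of 0.5 M dithionite in 0.5 M NaOH and measure again.

After blanking and baseline correction, percent reduced is 100 × A557 before dithionite / A557 after. I will report its slope over the afternoon, because a starting offset would inflate any single endpoint. Doubling the cells should double the activity, and hemin alone should lack a ferrous peak.

Support for this pyridine choice is thin, and our yeast may differ. I will first try 10%, 20% and 40%, keeping the lowest that reads steadily and recovers enough heme. Even then, I cannot exclude a quick burst of reduction during the wash.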